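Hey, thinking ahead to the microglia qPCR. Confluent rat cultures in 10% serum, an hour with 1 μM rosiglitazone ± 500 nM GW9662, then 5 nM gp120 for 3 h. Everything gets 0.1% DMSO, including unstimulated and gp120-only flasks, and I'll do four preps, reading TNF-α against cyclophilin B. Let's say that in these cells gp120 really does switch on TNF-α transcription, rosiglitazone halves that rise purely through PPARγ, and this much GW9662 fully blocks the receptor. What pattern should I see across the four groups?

I'm taking the induction, its halving through PPARγ and the complete receptor block as given, so I only need to ask whether the measurement would distort them.

Could toxicity or altered proliferation imitate the pattern? It would take substantial selective cell loss, or a roughly twofold shift in cyclophilin B per cell, to create the rosiglitazone effect. Four hours in confluent cultures leaves little time for population changes, these concentrations are modest, and DMSO is matched throughout. Normalisation also absorbs simple differences in cell number, so I don't find that convincing.

I also wonder whether serum could bind enough drug to matter, but the stated effects already apply to these cultures. The hour of pretreatment lets GW9662 act before stimulation, and three hours is a reasonable time to read TNF-α mRNA.

I therefore expect low TNF-α in unstimulated cells, a clear rise with gp120, half that rise with rosiglitazone, and a return to about the gp120-only level when GW9662 is included. If baseline is 1 and gp120 gives tenfold induction, for illustration, the four groups would read about 1, 10, 5.5 and 10. Rosiglitazone would then shift the normalised Ct by just under one cycle.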